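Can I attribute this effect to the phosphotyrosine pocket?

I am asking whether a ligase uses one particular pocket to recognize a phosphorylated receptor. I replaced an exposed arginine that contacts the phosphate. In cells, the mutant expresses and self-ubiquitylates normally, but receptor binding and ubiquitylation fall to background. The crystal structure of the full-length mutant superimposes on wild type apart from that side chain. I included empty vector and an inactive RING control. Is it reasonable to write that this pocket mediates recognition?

Blots like yours arise either when a substitution removes a real substrate contact or when it damages a domain, which then impairs the rest of the protein. The second possibility is a concern when someone changes a conserved structural residue, has no information about the fold, and declares the whole domain essential. In that situation, the first test should be to delete just the domain while preserving its neighbouring linker.

Your full-length mutant, however, has the wild-type structure. The domain is folded and sits where it should, and normal self-ubiquitylation agrees with that. You have a validated surface substitution, which is the appropriate tool for a question about one pocket. You do not need a deletion to support this claim.

Go ahead with the usual interpretation. Present binding and ubiquitylation as separate measurements, show the inputs and both controls, and include the structural overlay. State that the pocket mediates receptor recognition and supports its ubiquitylation under your expression conditions. Keep the conclusion to this receptor, since other substrates may be recruited differently.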